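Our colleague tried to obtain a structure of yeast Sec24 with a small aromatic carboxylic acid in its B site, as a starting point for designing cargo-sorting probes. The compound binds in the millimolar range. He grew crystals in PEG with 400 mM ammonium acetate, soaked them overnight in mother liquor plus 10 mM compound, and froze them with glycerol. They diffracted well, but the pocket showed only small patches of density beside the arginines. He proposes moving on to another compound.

Replace the acetate with chloride and soak again before abandoning this compound. Acetate binds the B-site arginines, and here it outnumbered a weak ligand fortyfold, so those patches may well be acetate. Transfer crystals stepwise into mother liquor made with ammonium chloride, buffered at the same pH, and wash them several times. Keep both the ligand soak and the ligand-containing cryoprotectant free of acetate. If the crystals crack, screen for growth in chloride. Acetate's affinity is not established and success is not assured, so compare maps from chloride soaks with and without compound.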